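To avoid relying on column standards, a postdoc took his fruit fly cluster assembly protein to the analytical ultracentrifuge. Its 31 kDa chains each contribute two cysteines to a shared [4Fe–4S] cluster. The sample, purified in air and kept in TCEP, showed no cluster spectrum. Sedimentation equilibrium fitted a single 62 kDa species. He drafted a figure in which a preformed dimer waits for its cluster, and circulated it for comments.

The figure may show the acceptor at twice its real size and the assembly events in reverse order. The centrifuge weighs the particle well but does not reveal what fastens it together. One zinc ion caught between the cysteines would add only about 65 Da, contribute no color and survive TCEP.

The essential missing control is thorough metal removal. He should leave some protein in 100 mM dipicolinic acid with 25 mM MOPS, pH 7.0, at room temperature until the next day. Brief exposure to EDTA cannot be assumed to match this. He should then exchange it into degassed, reducing buffer, since the chelator absorbs ultraviolet light, and spin it alongside untreated protein at the same concentration. A fall toward 31 kDa would implicate bound metal.

To locate the connection, he needs a variant with both bridging cysteines changed to alanine, shown to be folded by NMR or circular dichroism. It should sediment as single chains whether chelated or not. Any additional cluster site should be deleted in a separate construct to see whether the shared site alone supports pairing.

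Next he should give chelator-free monomer 5 mM DTT and up to twelve equivalents of ferric chloride and sodium sulfide, incubate overnight anaerobically, and desalt. The cluster can break down over hours even then, so prompt anaerobic gel filtration suits this step better than a long equilibrium run. Cluster-driven assembly would give incomplete conversion to colored dimer, with the variant remaining monomeric.

Iron and acid-labile sulfide should be measured straight away. Provided the monomer is unloaded, dividing bulk iron per two chains by four times the fraction of protein in dimers gives clusters per dimer. Clusters bound elsewhere must be deducted.

If everything agrees, he should draw two monomers joined by the incoming cluster. If the dimer outlasts mutation and demonstrated metal removal, his figure probably stands. The precedent for this artifact is narrow and the metal inferred, so elemental analysis before and after treatment is worthwhile. Neither outcome settles the state inside a fly cell.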